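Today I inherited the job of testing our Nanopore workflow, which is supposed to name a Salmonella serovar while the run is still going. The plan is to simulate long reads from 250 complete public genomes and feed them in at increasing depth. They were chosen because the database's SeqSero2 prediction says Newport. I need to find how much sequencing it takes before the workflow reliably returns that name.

If some templates aren't Newport, my curve could plateau early and I would blame the workflow. Stored predictions can differ systematically from a fresh run of the same program, so I'll first put all 250 through SeqSero2 here.

Where names conflict, I'll build a tree of the differing antigen locus with trusted references, then cluster allele profiles and gene content separately. I'll rename groups only where these agree with my calls, and plot with and without doubtful ones. SISTR's cgMLST name is no shortcut, since a relative with another flagellin can still have Newport as its nearest reference.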